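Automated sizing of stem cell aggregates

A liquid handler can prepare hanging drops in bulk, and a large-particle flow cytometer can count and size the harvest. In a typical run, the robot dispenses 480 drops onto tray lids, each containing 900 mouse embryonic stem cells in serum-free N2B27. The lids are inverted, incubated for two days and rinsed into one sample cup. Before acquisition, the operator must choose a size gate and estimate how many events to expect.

Expect several unequal aggregates from each drop. Cells gather into one body in drops containing serum and LIF, or in round-bottomed wells of N2B27, but neither arrangement predicts this run. Before rinsing, photograph about ten intact drops and find the mean number of aggregates per drop, k. Expected events equal 480 × k × the fraction recovered. Open the gate to include the smallest photographed aggregates, because excluding them exaggerates size and uniformity. Evidence for this behaviour is limited and qualitative, so measure k locally. A total near 480 may conceal substantial losses.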